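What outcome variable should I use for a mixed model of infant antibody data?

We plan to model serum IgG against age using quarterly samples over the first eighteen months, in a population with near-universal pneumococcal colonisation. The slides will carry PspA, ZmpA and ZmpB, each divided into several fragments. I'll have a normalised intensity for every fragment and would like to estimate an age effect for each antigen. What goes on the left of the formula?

Settle that after graphing the log intensity of each fragment by age, because one of your antigens is likely to need more than one outcome.

In children like yours, IgG binding to ZmpB's conserved N-terminus remains high while the response to its other fragments matures. A model of the maximum misses that change, and the N-terminus dominates the average too. Nobody knows whether the steady signal reflects assay saturation or antibody levels that really remain high, but the masking occurs either way. Fragments of other pneumococcal antigens generally track one another.

If your graphs show parallel lines, either score works. For a mean, average the log signals of the same fragments at every visit, including the brightest, since omitting it throws away the strongest response. Remember that a rise of d confined to one of k fragments becomes just d/k, so model a lone responder directly.

If the top line is flat while others move, as you should expect for ZmpB, fit and report the dominant region and the other fragments separately.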